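Software that sorts an animal's movements into roaming and resting is meant to find sustained bouts. Told that all variation follows a bell curve, it can explain a freak measurement only by inventing a change of behaviour, and so chops the bouts up.

Brain imaging has a similar trouble. Leave confidence out of an analysis of choices, and activity linked to it can be credited to the options' value. Each model hides a faulty premise in its estimates.

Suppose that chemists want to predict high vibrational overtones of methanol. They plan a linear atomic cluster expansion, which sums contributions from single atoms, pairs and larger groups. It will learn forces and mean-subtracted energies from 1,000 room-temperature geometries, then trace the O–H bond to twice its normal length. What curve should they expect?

Here the premise is the single-atom energy, and the estimates are the group contributions. Those fade with distance, so subtracting the mean implies that scattered atoms are as stable as methanol. Probably because no deep energy well is then required, the curve may sag where it should climb, spoiling the overtones. Even rotation barriers can become dips.

That baseline shapes predictions beyond the data, so they should fix it to isolated-atom energies, computed in ground spin states with the training settings, and allow no adjustable offset. Ordinary test scores will be slightly worse, but the stretch should be more realistic. They should check it against direct quantum calculations, and add stretched geometries to training before trusting the frequencies.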